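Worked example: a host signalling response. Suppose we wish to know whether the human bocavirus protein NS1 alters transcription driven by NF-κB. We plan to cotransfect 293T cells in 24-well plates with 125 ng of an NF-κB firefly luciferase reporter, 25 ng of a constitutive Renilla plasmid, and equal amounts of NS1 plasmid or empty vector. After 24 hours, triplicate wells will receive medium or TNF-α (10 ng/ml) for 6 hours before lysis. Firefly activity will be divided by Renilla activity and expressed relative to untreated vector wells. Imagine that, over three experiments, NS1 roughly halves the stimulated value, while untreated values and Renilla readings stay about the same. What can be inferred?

Let's start with what a dual-luciferase assay relies on: cells with a working pathway, plasmids that enter the same cells, and a reference that the test protein leaves alone. Our 293T cells transfect well and respond strongly to TNF-α, so the first two are reasonable.

The third deserves a look, because parvoviral NS1 proteins can affect promoters and harm cells. If NS1 raised Renilla, we could get a falsely low ratio, but it would need to roughly double it, and the readings are unchanged. General toxicity or inhibition of firefly luciferase is another possibility. Renilla accumulated before stimulation could mask some late damage, but damage sufficient to halve the response should also lower untreated firefly or Renilla. Neither falls, so that is unlikely.

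We can therefore infer that NS1 reduces TNF-α-induced, NF-κB-dependent reporter transcription by about half in these cells, with no detectable effect on basal activity. We have not located the block, which could lie anywhere from the receptor to p65 activity at the promoter, or shown that it occurs at the NS1 levels reached during infection. Measuring IκBα degradation, nuclear p65 and an endogenous target such as IL-8 would be the natural next steps.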